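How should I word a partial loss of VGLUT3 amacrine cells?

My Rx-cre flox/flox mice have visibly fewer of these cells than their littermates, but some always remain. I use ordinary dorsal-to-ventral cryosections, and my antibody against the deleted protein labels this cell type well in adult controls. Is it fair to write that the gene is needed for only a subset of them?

Not yet, because those cells may still have the gene. Rx-cre can give clean deletion in nasal retina and a patchwork everywhere else, and your sections bypass the nasal side. Where only half the progenitors recombine, even an absolute cell-autonomous requirement produces only about a 50% drop.

Start by putting both antibodies on a spare mutant slide. VGLUT3 cells that still show your protein are escapers. Cells that clearly lack it would support your interpretation.

For your next litter, mark the top of each eye while it is still in place and keep left and right apart. Stain some flatmounts for the protein and choose your regions from that signal alone. Don't skip this, as the nasal preference is an informal finding that your colony might not share.

Assuming it does, turn the blocks to cut nasal-to-temporal through the disc. Base your claim on mutant versus control nasal fields equally far from the disc, show temporal numbers alongside, and back up the loss with another marker.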